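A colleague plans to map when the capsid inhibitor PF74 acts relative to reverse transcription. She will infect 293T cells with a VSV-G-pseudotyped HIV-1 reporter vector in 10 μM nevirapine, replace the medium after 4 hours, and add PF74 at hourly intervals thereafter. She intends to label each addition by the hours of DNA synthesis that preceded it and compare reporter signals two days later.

Those labels are the weak point. Reversible as nevirapine's binding is, this treatment leaves cDNA synthesis suppressed after the medium is replaced, for reasons still unexplained.

She should first run late cDNA qPCR at 0, 2 and 4 hours after either one replacement or several washes, alongside drug-free and continuously drugged wells. The start of the rise matters most, since decaying particles may lower the yield. She should schedule PF74 only after a removal that restarts synthesis promptly. If neither qualifies, she should test whether a briefer pulse does.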